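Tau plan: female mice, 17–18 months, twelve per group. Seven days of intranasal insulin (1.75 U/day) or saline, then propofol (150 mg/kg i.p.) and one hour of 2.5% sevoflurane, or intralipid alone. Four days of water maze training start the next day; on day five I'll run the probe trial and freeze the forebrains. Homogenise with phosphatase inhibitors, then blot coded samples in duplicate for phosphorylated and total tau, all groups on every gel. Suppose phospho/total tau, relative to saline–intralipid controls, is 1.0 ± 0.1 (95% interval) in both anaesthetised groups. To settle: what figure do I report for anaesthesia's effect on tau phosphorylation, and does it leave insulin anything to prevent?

Let's put the steps on a timeline and ask what each does to tau. Propofol and sevoflurane cool a mouse unless we warm it, and cooling inhibits PP2A, the main tau phosphatase. Together with direct drug effects, that can raise phosphorylation severalfold. But these phosphates turn over quickly, and the rise after a single exposure usually fades within hours to about a day. We collect on day five, so a large, transient effect and no effect could both give 1.0.

Next comes the water, which also acts on tau. Swim stress and chilling can raise phosphorylation within minutes, and we freeze these brains after the probe. The controls swim too, so our denominator may be elevated. One short probe in tepid water probably does much less than anaesthesia, but it could blur a small residual difference. Any anaesthetic used at killing could do the same.

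Could the remaining steps flatten the result? Intralipid and nasal saline are unlikely to shift tau much days later. Phosphates are lost between death and freezing, before the inhibitors arrive, but with prompt dissection that is unlikely to erase a substantial difference.

So we report 1.0 (95% interval 0.9–1.1) as the ratio in forebrain five days after anaesthesia, following maze testing, at the epitopes blotted. We have no figure for the acute effect, which most likely occurred and resolved. There is no day-five excess for insulin to reduce, but there may well have been an earlier one to prevent. To find out, we add unswum cohorts of all groups, killed at the end of anaesthesia and at 24 hours, with no extra anaesthetic and rapid freezing. We record core temperature throughout, and hold it at 37°C if we want the drugs' effect apart from cooling.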